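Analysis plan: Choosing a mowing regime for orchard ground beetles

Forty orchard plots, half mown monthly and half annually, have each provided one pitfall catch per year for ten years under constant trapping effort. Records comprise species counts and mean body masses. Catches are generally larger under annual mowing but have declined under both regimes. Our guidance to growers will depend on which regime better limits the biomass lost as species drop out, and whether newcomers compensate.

**Baseline.** Catches of different sizes miss species to different degrees, which could masquerade as a mowing effect. Permuting beetles across years would absorb genuine decline, so noise will be estimated inside each catch. Its N individuals will be randomly allocated to two non-empty subsamples, one of Poisson(N/2) size. Their biomass difference, taken both ways, will be separated into species lost, gained and shared, defining lag zero.

**Temporal comparisons.** The identical subsamples will be followed across years, first with first and second with second, from five starting years. All results will be expressed per half-catch.

**Decision.** Each component will be modelled on lag, regime and their interaction, including lag zero, with random effects for plot, initial year and later year. Guidance will rest on the difference in slopes between regimes. Its median and 2.5th and 97.5th percentiles will come from 1,000 random subsets containing each catch at most once.

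**Limits.** Support for artificial replicates is thin and may not extend to pitfalls, so we will check them against duplicate traps. They cannot capture weather effects on beetle activity.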